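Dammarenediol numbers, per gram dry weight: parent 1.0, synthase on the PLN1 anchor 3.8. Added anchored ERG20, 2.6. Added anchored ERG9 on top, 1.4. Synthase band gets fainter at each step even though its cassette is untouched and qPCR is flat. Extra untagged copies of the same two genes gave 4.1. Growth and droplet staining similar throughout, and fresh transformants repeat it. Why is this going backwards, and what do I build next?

Your anchored enzymes are probably competing for droplet surface or targeting machinery, and the displaced synthase is being degraded. Falling protein with flat mRNA fits that, and the untagged result argues against the extra enzyme activities being harmful.

Keep only the synthase anchored, since its substrate, oxidosqualene, favours oil, while ERG20 and ERG9 use soluble substrates and can stay untagged. Since 4.1 is barely above 3.8, those two probably aren't limiting, so next build an extra untagged ERG1 copy and, separately, a second anchored synthase copy, blotting to check that total synthase rises. Squalene buildup would favour ERG1, while oxidosqualene would favour more synthase.

Co-anchoring doesn't always cost yield, so confirm competition by expressing PLN1-anchored GFP in the 3.8 strain and blotting whole-cell and droplet fractions. Both synthase and product should fall. If you still want colocalization, try weaker promoters on the partners, a different anchor (though it shares the same surface), or DGA1 overexpression for more droplet space. Keep a combination only if it beats anchoring the synthase alone.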